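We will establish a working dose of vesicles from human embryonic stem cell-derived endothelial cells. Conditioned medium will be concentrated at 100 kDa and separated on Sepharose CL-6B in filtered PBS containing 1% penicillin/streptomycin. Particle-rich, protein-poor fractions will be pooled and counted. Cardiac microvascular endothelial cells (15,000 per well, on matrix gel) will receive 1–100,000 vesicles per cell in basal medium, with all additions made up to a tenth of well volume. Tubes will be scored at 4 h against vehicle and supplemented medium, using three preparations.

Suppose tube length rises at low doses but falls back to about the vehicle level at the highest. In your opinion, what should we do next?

The column buffer contains penicillin/streptomycin, which might seem a source of high-dose toxicity. However, additions are a tenth of well volume, so cells see at most 0.1%, a tenth of routine culture strength. Making up all additions and vehicle with that buffer also equalises exposure. Antibiotics cannot reasonably explain the decline.

Treat the result as a bell-shaped dose response, with its mechanism still open. Next, test roughly threefold steps around the peak in all three preparations, treating each preparation as one replicate and confirming that supplemented medium beats vehicle. Adopt the lowest dose that reproducibly gives near-maximal tube length, and report the loss of benefit at 100,000 vesicles per cell.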